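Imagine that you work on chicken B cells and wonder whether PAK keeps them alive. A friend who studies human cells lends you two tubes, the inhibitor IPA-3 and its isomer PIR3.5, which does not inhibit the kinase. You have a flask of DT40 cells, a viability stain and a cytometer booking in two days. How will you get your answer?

You will be tempted to count whatever the isomer kills as background. But a molecule that spares PAK can still be lethal. In some human cells it far outkills the inhibitor, and that thin evidence cannot predict chicken cells.

So first run vehicle and both compounds at 5, 10 and 20 micromolar, with your final density and timing. If the isomer behaves like vehicle, keep it. If it kills, report that without subtracting, and leave IPA-3's mechanism undecided. Either way, blame PAK only when comparable inhibition by an independent route reproduces the death.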